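Dear student,

Read that E. coli K-12 makes no O-antigen, a surface sugar, and you might suppose it an empty host for attaching foreign sugars to proteins. In fact its remaining O-antigen genes can leave most protein unmodified, perhaps by diverting precursors. A strain's familiar description omits much, and the omissions get blamed on the experiment.

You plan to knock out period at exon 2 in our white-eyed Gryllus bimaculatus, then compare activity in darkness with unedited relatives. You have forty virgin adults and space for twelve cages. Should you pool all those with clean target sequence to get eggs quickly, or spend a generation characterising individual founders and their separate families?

Pooling trusts "wild type apart from the eyes" much as one trusts "no O-antigen". The bacterium conceals surplus genes, which can be deleted. Our colony may conceal a loss, which must be bred out, or defective controls will make your knockout look weaker than it is.

Take the slower route. This strain can carry a large period deletion that takes out exon 2 and mimics a knockout. A carrier's sequence looks clean because the damaged chromosome contributes nothing. If exon 2 repeatedly fails while exon 1 and an unlinked control amplify, suspect a homozygote. Test everyone else by quantitative PCR against a single-copy autosomal gene, where two copies should read near 1 and one near 0.5. Pair only two-copy animals, and confirm their offspring's copy number and rhythms before pooling.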